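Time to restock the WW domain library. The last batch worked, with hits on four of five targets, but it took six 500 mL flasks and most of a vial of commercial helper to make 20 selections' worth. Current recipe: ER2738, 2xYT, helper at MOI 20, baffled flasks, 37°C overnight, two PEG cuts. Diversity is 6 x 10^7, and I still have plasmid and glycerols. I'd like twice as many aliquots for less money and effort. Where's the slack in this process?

Most of the slack is in culture volume and the number of cells you infect. At your diversity, 10^11 to 10^12 cfu per selection is ample, so one or two 500 mL cultures at a typical 10^11 cfu/mL should cover forty aliquots.

1. Inoculate about 3 x 10^9 viable cells from the original glycerols into 100 mL of 2xYT with 2% glucose, phagemid antibiotic and tetracycline. That gives 50-fold coverage.
2. At OD600 0.5, infect just 25 mL, roughly 10^10 cells, at MOI 10. Allow 30 minutes standing and 30 shaking gently at 37°C. This takes only 10^11 helper.
3. Pellet and resuspend in 500 mL of glucose-free medium with phagemid antibiotic and kanamycin. Split between two 2 L baffled flasks and grow overnight at 30°C, which usually improves display.
4. Keep both PEG cuts for storage quality, but do the second in microfuge tubes.
5. Titer, check display against the old batch, and freeze aliquots of about 5 x 10^11 cfu in 15% glycerol at -80°C.

If the helper is M13KO7 or VCSM13, amplifying a fresh plaque in 100 mL will supply many restocks, though pIII-deficient helpers need a complementing strain. Only retransform the plasmid if the glycerols have poor viability or have been repeatedly regrown, aiming for at least 6 x 10^8 transformants.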